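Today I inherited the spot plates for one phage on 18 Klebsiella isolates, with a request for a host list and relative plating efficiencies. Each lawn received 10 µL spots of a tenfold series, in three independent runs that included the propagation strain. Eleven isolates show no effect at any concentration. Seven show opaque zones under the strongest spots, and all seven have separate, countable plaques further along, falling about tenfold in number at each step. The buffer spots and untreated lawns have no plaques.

Opaque zones need a second look when they fade on dilution without ever giving plaques. In that case, the plate cannot distinguish a non-productive effect from replication that fails to spread through agar, and I would measure the titre change in broth. Here, every isolate with a zone also gives individual plaques. Their numbers follow the dilution, and the untreated lawns are clean. Replication is already demonstrated, so I can score these plates in the ordinary way.

First, I will enter the seven isolates as "plaques" and the eleven as "no effect", noting plaque size and turbidity separately.

Second, for every plaque-forming isolate in each run, I will choose a dilution with well-separated plaques and count them. I will do the same for the propagation strain. If a spot holds too few for a useful estimate, I will plate a suitable dilution over a whole lawn.

Third, I will calculate the titre in PFU per mL as the plaque count divided by the product of the volume plated in mL and the dilution, expressed as a fraction. For these spots, the volume is 0.01 mL.

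Fourth, I will divide the titre on each isolate by the titre of the same stock on the propagation strain in the same run. That ratio is the efficiency of plating. I will report the mean and spread across the three runs.

Fifth, I will list the seven as hosts identified by plaque formation. A low efficiency would not remove one from the list. For the other eleven, I will write "no plaques or zones detected", give the highest dose tested, and leave the efficiency uncalculated.

Finally, I will state the medium, temperature and incubation time, since the results apply to those conditions. I can start counting this afternoon, with no broth cultures to set up.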